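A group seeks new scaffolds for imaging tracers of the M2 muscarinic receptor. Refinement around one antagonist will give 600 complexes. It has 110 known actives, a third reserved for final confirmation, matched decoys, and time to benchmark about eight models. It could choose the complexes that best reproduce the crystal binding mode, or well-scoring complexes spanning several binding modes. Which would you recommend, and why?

Model answer: Picking a lucky winner is the familiar concern, but the reserved actives provide a check on that under either option. The important difference is that the first judges candidates by conformity before their usefulness is measured. Such a rule makes lopsided errors, removing good candidates of an unexpected type, while its survivors seem to confirm that good candidates conform. DNA from phenolic-rich roots illustrates this: extracts with very poor absorbance purity ratios can support PCR, which a laboratory that always rejects them never discovers.

Here the crystal pose is the purity standard, and recovery of actives is the working test. Docking uses the pocket without its original ligand, so an unusual pose may leave a good site for different scaffolds. The first option could therefore sacrifice the chemistry being sought.

The second is preferable, because pose reproduction is an unreliable predictor of screening performance. Flipped poses, or those lacking a canonical contact, can give the best model, and near-native ones can underperform the crystal. Oddness is no guarantee either, so benchmarking must decide. Keep about 25 complexes by equally weighted, normalised docking and protein-quality scores. Cluster their interaction fingerprints, adjusting a Jaccard cutoff of 0.6 to give a handful of groups. Test each group's highest scorer, including singletons, against the crystal, compare enrichment by scaffold, and confirm on the reserved actives.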